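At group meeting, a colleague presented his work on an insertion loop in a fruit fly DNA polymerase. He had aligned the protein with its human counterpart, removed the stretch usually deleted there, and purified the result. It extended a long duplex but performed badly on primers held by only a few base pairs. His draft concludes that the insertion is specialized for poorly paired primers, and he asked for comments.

The conclusion is premature. Borrowed endpoints can remove a primer-gripping hinge residue, whose absence a long duplex may tolerate, producing exactly this pattern. He should look for boundary contacts in a DNA-bound structure and delete only the disordered interior between them. He should also return the suspect residue alone to his present construct, and mutate it to alanine in intact polymerase. All need comparing with wild type for equal extension over a thousandfold enzyme range. If both new deletions work and the point mutant falters, the defect belongs to the hinge.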